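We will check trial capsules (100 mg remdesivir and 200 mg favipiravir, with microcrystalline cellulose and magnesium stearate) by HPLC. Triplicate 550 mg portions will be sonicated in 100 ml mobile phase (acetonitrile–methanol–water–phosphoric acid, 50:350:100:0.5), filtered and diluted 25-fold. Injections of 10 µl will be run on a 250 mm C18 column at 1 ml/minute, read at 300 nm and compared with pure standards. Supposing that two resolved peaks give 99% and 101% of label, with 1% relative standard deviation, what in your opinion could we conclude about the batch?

The assay compares each drug's peak area with that of a pure standard, so it depends on complete extraction and on each peak belonging to the drug alone. Taking 550 mg as one capsule's fill, the final solution contains nominally 40 µg/ml remdesivir and 80 µg/ml favipiravir. These are ordinary concentrations for UV detection, and the initial 1 and 2 mg/ml should dissolve with sonication in this largely organic solvent.

Could something else in the sample hide under a peak and inflate it? It would have to dissolve, pass the filter, elute with a drug and absorb appreciably at 300 nm. Microcrystalline cellulose is insoluble in this mixture and stays on the filter. Magnesium stearate may release some stearic acid, but a saturated fatty acid has essentially no absorbance at that wavelength. Methanol, acetonitrile, water and phosphoric acid are also effectively transparent there, and because the sample is prepared in mobile phase, any injection disturbance should be slight. None of the listed ingredients can plausibly contribute a meaningful area, so this concern does not alter the reading.

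The two peaks are resolved, so the drugs are not being counted as each other. A relative standard deviation of 1% across three separate preparations shows good repeatability, including the extraction step. It corresponds to a 95% confidence interval of roughly ±2.5% on each mean, so neither 99% nor 101% is distinguishable from the label claim, and both sit comfortably within a typical 90–110% assay specification. As with any assay of portions, these figures describe average content, with capsule-to-capsule uniformity and dissolution being separate tests.

We could conclude that the sampled batch contains the labelled amounts of both drugs, about 99 mg of remdesivir and 202 mg of favipiravir per capsule, taking the results in that order, and passes the assay for content.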